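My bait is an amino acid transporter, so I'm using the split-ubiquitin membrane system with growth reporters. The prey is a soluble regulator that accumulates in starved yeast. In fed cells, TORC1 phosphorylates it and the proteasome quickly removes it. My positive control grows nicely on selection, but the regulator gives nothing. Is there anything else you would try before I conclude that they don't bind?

Your plates feed the cells, so the prey may vanish before it can report binding. Target the proteasome first, because rapamycin strong enough to protect the prey also prevents colonies.

Repour your selective and growth-control agars with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, which aids drug entry. Spot dilutions of your current strains, including a negative control, alongside plates omitting only MG-132. After three days at 30°C, look for selective growth above that control. Support for the recipe is slim, so blot for prey stabilization before believing another negative.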